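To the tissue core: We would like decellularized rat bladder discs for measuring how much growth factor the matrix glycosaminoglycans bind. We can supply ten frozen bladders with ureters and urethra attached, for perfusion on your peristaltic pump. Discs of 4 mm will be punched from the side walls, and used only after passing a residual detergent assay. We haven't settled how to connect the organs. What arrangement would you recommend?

Thank you for the request. Most binding studies raise fears of SDS carryover denaturing the protein, but your detergent assay already screens for that.

The open question is how liquid gets out of a hollow, elastic specimen once we pump it in. If escape is difficult, the specimen expands around a slowly changing pool. Expansion probably damages the wall so that its components wash away, and the pool probably allows cell debris to cling again.

The attached urethra looks like a ready-made waste line, but using it would create those conditions. Rat bladders perfused that way keep only about a quarter of their glycosaminoglycans, the very sites that you want to study, so you would be likely to underestimate their contribution. They also hold two to three times more DNA, which could add its own binding if your factor is positively charged.

We recommend cutting off the apex and using that opening as the outlet, which keeps glycosaminoglycans near native levels and leaves the side walls for your punches. After thawing at room temperature, we would connect both ureters with 26-gauge needles and pump at 3 ml/min. The sequence is 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and a 24-hour water rinse. We would attach no tubing to the cut apex, and would enlarge it if a bladder started to round up.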